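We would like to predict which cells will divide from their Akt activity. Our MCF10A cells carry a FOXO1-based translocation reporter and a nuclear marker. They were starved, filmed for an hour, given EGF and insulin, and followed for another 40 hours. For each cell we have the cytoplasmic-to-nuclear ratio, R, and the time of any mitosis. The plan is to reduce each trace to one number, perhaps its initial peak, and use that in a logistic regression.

The right predictor follows from what sets R, which is the balance of nuclear export and import. Anything that shifts this balance contributes, so approximately

ΔR_vehicle(t) = A(t) + N(t),

where ΔR is the change from baseline, A is Akt's contribution, and N is everything else the stimulus triggers.

In this system N is appreciable for about an hour, probably because other kinases act on the reporter. The initial peak therefore measures A + N, and a regression on it cannot attribute an association to Akt. Baseline subtraction leaves N intact, because N appears only after stimulation.

Fully blocking Akt removes A, leaving

ΔR_inhibitor(t) ≈ N(t).

Inhibited cells should thus rise briefly and then stay low. Dividing the equations estimates the share of the response that resists inhibition:

f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t) ≈ N / (A + N).

The response represents Akt where f is near zero, which gives the procedure.

1. Record unstimulated cells alongside stimulated cells pretreated with vehicle, MK2206 or ipatasertib, using the lowest fully effective doses.
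2. Compute f from population medians, and accept only times after it settles near zero for both drugs. Lacking controls, discard at least 60 minutes, preferably 90. The boundary must be remeasured for other reporter designs, cells or stimuli.
3. Check for a ceiling, since strong stimulation can compress differences for 4-8 hours. Your long recording permits a common window of 8.5-40 hours.
4. End dividing cells' traces about 75 minutes before the sharp mitotic drop, or shape changes will leak the outcome into the predictor.
5. Take each cell's median R in the window. For the induced change, subtract its median over the 30-60 minutes before stimulation.
6. Confirm that inhibited cells score near or below unstimulated cells, and that inhibitor added during the plateau lowers R.

Fit the regression to these scores, expecting substantial overlap between dividing and non-dividing cells.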